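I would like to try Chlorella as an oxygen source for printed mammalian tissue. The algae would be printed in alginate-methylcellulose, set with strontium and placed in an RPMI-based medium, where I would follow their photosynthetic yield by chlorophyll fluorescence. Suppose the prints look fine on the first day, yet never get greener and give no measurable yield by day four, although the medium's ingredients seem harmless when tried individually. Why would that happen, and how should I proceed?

That pattern is known in one Scenedesmus strain, printed in strontium-crosslinked alginate-methylcellulose and kept under red light in a supplemented 3:1 mixture of RPMI and TRIS-phosphate (TP) medium. Moved straight from the crosslinker to that mixture, it looks healthy, fails to grow and loses all detectable yield within four days. Five minutes in TP, its own medium, immediately after crosslinking prevents the loss. The cause has not been identified.

Whether Chlorella shares either the failure or the rescue is an open question, so test the transfer itself.

1. Print one batch containing only algae, with enough for three groups of at least three constructs.
2. Crosslink in 70 mM SrCl₂ for ten minutes and remove the solution.
3. Put the first group directly into co-culture medium.
4. Submerge the second at once in your Chlorella's own medium for five minutes, then change to co-culture medium. Give it the whole time, because a half-minute rinse leaves Scenedesmus with roughly a fifth of its normal yield. If you use TP, replace its ammonium chloride with 0.75 g/L sodium nitrate, since working experience is that the ammonium salt harms mammalian partners.
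5. Keep the third in algal medium throughout as your control.
6. Light all groups alike, and compare greening and yield on days four and seven. Wait for the later reading, as even protected Scenedesmus can take that long to reach normal yield.

This will reveal whether the transfer is a problem, though it cannot tell you why. If the control fails, sort out the culture and repeat. If only the control grows, test the co-culture medium. If the direct and soaked groups grow equally well, leave the soak out. If the soaked group beats the direct one, make those five minutes part of every Chlorella print.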